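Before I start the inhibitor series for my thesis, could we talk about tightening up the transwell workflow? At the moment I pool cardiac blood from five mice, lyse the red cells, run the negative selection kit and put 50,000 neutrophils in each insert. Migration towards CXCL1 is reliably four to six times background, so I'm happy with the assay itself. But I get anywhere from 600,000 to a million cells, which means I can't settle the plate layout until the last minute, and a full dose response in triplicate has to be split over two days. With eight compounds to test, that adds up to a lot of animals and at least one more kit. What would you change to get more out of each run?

I'd switch to bone marrow, unless your thesis depends on circulating cells. The femurs and tibias of one mouse typically give 4 to 8 million neutrophils after negative selection. Eight doses plus vehicle and no-chemokine controls in triplicate need 1.5 million, so one animal should cover two compounds with a fixed layout. Each mouse also becomes its own biological replicate.

Flush the bones with cold calcium-free buffer containing 2% serum and 1 to 2 mM EDTA, pass the cells through a 70 µm strainer and follow your kit's marrow protocol. Reagent use usually scales with input, so process only what you need. If kit cost is the main constraint, a Histopaque 1077/1119 gradient is cheaper, with somewhat lower purity.

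Marrow neutrophils include less mature cells, so the response window and inhibitor potency may shift. Before the series, run blood and marrow side by side with CXCL1 at your usual concentration, with and without one reference inhibitor. Use the spare marrow cells to titrate CXCL1 from about 1 to 300 ng/mL, and choose a concentration just below the peak, since the curve is bell-shaped. If the window holds, screen all eight compounds on marrow and confirm the best one or two in blood. Three independent runs per compound would take about 12 mice for the screen.

If you need blood throughout, shrink the assay. A 96-well chemotaxis plate with the same pore size and 15,000 cells per well fits those 30 wells into 450,000 cells, below your worst yield. Read it by flow with counting beads or an ATP luminescence assay, and check that you keep your four- to sixfold window.

Mouse blood neutrophils also often carry bound platelets, which lowers recovery by negative selection. If many Ly6G-positive cells are CD41-positive before the kit, consider depleting the donors' platelets with anti-GPIbα (about 2 µg/g intravenously, several hours to a day before bleeding, with ethics approval). This may double your yield or better, but the gain is uncertain, so pilot it against isotype-treated donors, comparing recovery, activation (CD11b and CD62L) and migration.

Either way, keep each curve within one day, match DMSO across wells, and check viability at the top dose so that toxicity doesn't pass for inhibition.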